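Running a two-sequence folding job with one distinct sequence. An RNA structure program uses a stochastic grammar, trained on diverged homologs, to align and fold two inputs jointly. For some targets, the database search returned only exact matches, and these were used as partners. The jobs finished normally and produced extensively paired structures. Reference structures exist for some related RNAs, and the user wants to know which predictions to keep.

Refold these targets with the single-sequence grammar unless you can find diverged partners. An exact match looks harmless because it adds no covariation. However, training can teach a grammar that conservation favors pairing, and exact matches are conserved throughout their loops as well as their stems. The likely result is extra pairs with no net gain in correct ones. Sensitivity stays level while positive predictive value (PPV) drops, perhaps by as much as ten points.

To confirm and correct the problem, follow these steps.

1. Train the pairwise grammar and its single-sequence parent on one set of structures.

2. Predict each reference RNA alone, against itself, and against a diverged relative. Score the target's structure only.

3. List sensitivity (correct/reference pairs) and PPV (correct/predicted pairs) separately. Their quotient, sensitivity/PPV, counts predicted pairs per reference pair. A higher quotient with level sensitivity in the self-comparison indicates overcalling. A large fall in sensitivity calls for an implementation check instead.

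4. From the emission parameters, compute P(base pair unchanged) / [P(first unpaired base unchanged) × P(second unpaired base unchanged)]. A result above one suggests that identity promotes pairing, though transition probabilities also contribute.

5. Widen the search to partners of about 55–80% identity, which can improve both metrics substantially. Expect little sensitivity benefit above 90% or below 25%. Group your reference cases by identity to locate your model's useful range.

6. Where only exact matches remain, keep the single-sequence prediction and retain the self-comparison purely as a control.

Support for this behavior is limited to one grammar, short RNAs, and decoding by the most probable parse. The conservation explanation is unconfirmed, and a penalty for nearly exact matches is an extrapolation, so let your own checks decide. Thermodynamic programs that ignore conservation and models that adjust for evolutionary distance may be unaffected.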